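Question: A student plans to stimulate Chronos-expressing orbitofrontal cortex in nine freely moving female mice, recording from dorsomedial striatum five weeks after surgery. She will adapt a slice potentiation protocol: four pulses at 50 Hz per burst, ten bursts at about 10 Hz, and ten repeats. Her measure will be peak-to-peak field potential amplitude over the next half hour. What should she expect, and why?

Model answer: The design carries a rule from a reduced system into a whole animal. Much that was fixed or missing when the rule was found is now free to vary, so the same input need not give the same outcome. The rule here is that theta-burst potentiates. Trusting it, she would probably overpredict the change, and might read any upward drift as success.

Reasoning alone cannot say which protocols will transfer. As a matter of observation, this one produces little or no change in this awake pathway, and the same holds for 5 Hz. Five minutes at 60 Hz produces strong depression, but she should not predict depression from her similar pulse frequency, since both pattern and pulse count differ.

Her expectation of a near-control response is provisional. It rests on sparse evidence, and findings vary among laboratories, with theta-burst working well in some other awake preparations.

She should check by recording 30 minutes before and after induction, adding time-matched mice given only test pulses, and using sustained 60 Hz as a positive control for depression. After confirming evoked spiking, she should average electrodes within animals and report the control-subtracted change with its confidence interval.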